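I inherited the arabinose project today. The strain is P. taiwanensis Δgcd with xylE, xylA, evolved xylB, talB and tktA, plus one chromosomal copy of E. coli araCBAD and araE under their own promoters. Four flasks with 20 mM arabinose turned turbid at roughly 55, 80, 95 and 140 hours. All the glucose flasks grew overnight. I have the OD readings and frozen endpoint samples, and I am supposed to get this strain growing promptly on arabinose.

When replicate cultures take off days apart, the cells that finally grow are often mutants. Those frozen samples may therefore tell me what the strain needed to lose, and I should look before strengthening any promoter.

My first suspect is araE. In this background it can hinder growth even as one natively regulated copy, while existing uptake suffices. Glucose wouldn't induce it, so those flasks don't clear it.

I'll streak each endpoint sample, retest colonies on arabinose and sequence the cassette in prompt growers from separate flasks. Recurring stops or frameshifts would mark a gene for removal. A missense change would call for a deletion to see whether the gene is still needed.

Meanwhile, I'll put araCBAD with its divergent promoters into the unevolved xylose parent, omitting araE and its promoter. Other labs report mixed results, so I need both versions side by side on both sugars for up to a week. I'll believe the explanation if the rebuild matches the isolates in lag and in the slope of ln(OD) against time.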